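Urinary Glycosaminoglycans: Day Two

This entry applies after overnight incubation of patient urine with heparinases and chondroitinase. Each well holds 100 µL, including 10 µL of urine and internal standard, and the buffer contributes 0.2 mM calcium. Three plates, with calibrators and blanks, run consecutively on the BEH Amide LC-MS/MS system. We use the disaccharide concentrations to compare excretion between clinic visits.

1. Pipette 5.3 µL of 50 mM EDTA into every well, giving 2.5 mM, only after the enzymes have finished using the calcium. Never skip this because heating follows. Without EDTA, the column reportedly soon stops resolving isomers, which can inflate concentrations.
2. Confirm that EDTA exceeds calcium plus magnesium, since urine supplies both. Total calcium is buffer calcium + urine calcium × 10/100, so urine at 4 mM gives 0.6 mM.
3. Heat sealed plates (95 °C, 10 minutes) to inactivate the enzymes, then pellet debris (3,400 × g, 5 minutes).
4. Spin supernatants through 30 kDa regenerated cellulose at those settings. This removes protein, although free calcium passes. Polyethersulfone and polypropylene plates can introduce PEG-like background.
5. Add one volume of acetonitrile in glass inserts to suit HILIC injection.
6. Chart a pooled control's retention, peak width and resolution, because the protective effect rests on one laboratory's account and calcium's role is unproven.
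7. Validate urine performance, including signal with and without EDTA, because formal qualification covers only cerebrospinal fluid.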